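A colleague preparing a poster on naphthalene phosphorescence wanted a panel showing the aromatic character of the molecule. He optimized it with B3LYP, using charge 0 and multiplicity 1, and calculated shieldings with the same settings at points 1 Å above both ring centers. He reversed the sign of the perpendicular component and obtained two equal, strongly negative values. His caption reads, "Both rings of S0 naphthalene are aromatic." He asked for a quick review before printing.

The caption is justified. B3LYP ring labels become suspect when the unrestricted method is applied to a small acene's lowest triplet. There it overstates antiaromaticity by something like 10–30 ppm in NICS(1)zz, which calls for full π-space CASSCF or at least a UHF comparison.

Although the poster concerns phosphorescence, this job used multiplicity 1, and the caption claims only S0. The triplet bias therefore plays no part, and strongly negative values have their ordinary meaning. He can print the panel as it stands, with no additional calculation.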